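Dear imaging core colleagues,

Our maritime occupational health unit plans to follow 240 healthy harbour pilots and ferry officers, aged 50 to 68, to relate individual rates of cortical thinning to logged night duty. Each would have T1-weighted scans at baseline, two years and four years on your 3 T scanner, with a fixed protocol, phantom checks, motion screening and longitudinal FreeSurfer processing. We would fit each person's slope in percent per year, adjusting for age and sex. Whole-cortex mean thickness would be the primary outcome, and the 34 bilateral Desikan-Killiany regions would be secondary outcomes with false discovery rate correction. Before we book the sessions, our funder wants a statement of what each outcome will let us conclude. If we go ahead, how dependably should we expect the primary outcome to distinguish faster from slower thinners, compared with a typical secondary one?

Telling faster from slower thinners depends on how widely their true slopes vary relative to the error in each slope. With scans at zero, two and four years, the slope error is the single-scan error divided by about 2.8, and the middle scan contributes nothing to the fitted rate. Having 240 people sharpens the night duty estimate, but does not sharpen anyone's own slope.

My first instinct is to favour the whole-cortex mean, because averaging cancels local segmentation errors. However, hydration, subtle motion and changes in grey and white matter contrast can shift estimates across much of the cortex together, and those errors survive averaging. Your fixed protocol and phantom checks make scanner drift a minor worry, and longitudinal processing reduces surface placement noise, but neither controls the participant's condition that day. Motion screening removes only the worse scans.

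I also have to consider what averaging does to the signal. One person may thin faster in temporal cortex and another in frontal cortex, yet have almost identical overall rates. The mean can therefore lose real variation between people along with the noise, and in healthy adults of this age I expect that variation to be small already.

To illustrate with assumed numbers, a global scan error of 1 percent gives a slope error of about 0.35 percent per year. If true slopes have a standard deviation of 0.2 percent per year, only about a quarter of the observed variance is real. A region with 1.5 percent error and a true spread of 0.3 does exactly as well. Both could still show excellent repeatability for thickness itself, because people differ far more in thickness than in four years of thinning.

I would tell the funder that the primary outcome is expected to rank individuals with low to modest reliability, and may be no better, or even worse, than a typical region. I am fairly confident about that limitation, and much less sure which would come out ahead. Keep the mean as primary because it provides one prespecified test, and present both outcomes as estimates of cohort associations with night duty. Book scans at a consistent time of day and interval after night work, so that recent sleep loss is less likely to pass for thinning.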